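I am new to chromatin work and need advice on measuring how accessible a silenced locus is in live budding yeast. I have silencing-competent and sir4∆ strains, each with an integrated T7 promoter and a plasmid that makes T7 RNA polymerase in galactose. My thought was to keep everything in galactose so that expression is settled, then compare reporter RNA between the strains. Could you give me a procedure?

Letting expression settle is the part that would most distort your answer. Silent chromatin holds off T7 polymerase well at first, then leaks as exposure continues. Repression can be in the low hundreds early on and just two- or threefold in cells raised on galactose. The cause is uncertain, but the remedy is to control when exposure begins and look soon afterward.

1. Use no galactose before the experiment, even in plates.
2. Start three separate overnight cultures of each strain at 30°C in selective synthetic medium containing 2% raffinose. Glucose would slow the response.
3. Reset them to OD600 0.15 in the same medium. When they reach 0.7, take your uninduced sample.
4. Add one volume of prewarmed 20% galactose to nine volumes of culture, and start a timer.
5. Collect cells at 0.5, 1, 2, 4 and 8 hours, topping up with warm galactose medium to stay at OD600 0.7–0.8. Quickly spin down and snap-freeze one pellet for RNA and another for protein, and keep them at −80°C.
6. Run RT-qPCR on total RNA using random primers for the cDNA. These transcripts seem only partly polyadenylated, and you should not expect functional reporter protein.
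7. Divide reporter by a control transcript in each sample. Fold repression is the sir4∆ value divided by the SIR+ value from the same time.
8. Aim to report the two-hour ratio, stating the time. That guidance comes from one locus, so use a pilot to verify that sir4∆ is high while SIR+ has hardly risen.
9. Check for equal polymerase by immunoblot at each point, and measure background in cells lacking polymerase. Dilute sir4∆ RNA to find the detection limit, and give a minimum repression if SIR+ falls beneath it.

The ratio will not tell you whether polymerase fails to bind or is stopped afterward, and other promoters may be much less protected.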